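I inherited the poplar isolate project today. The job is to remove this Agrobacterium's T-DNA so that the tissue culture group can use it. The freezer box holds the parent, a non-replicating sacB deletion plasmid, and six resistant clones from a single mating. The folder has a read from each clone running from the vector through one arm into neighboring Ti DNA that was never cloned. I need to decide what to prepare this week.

Do I need a different donor? I would build a replicating, two-color one if this strain yielded no first crossovers, since sucrose cannot rescue that. But those reads reach beyond the arm, so one mating already produced real integrants. Ordinary exchange will do.

I will grow three clones overnight without antibiotic, plate on 10% sucrose, and keep survivors that have lost resistance. Some will have reverted to wild type, so I will identify deletions with primers outside both arms. Then I will sequence and check for lost gall formation and retained DNA delivery.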